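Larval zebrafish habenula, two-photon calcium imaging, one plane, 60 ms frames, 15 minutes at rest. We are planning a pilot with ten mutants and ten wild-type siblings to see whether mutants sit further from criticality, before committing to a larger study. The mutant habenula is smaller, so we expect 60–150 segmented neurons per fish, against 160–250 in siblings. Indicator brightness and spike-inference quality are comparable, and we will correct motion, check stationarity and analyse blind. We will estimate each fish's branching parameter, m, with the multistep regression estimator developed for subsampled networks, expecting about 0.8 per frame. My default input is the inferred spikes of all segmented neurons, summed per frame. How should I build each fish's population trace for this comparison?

The estimator fits the regression slopes of the population trace at lag k to b·m^k. For an ideal branching process, subsampling changes b and leaves m intact, which suggests that summing all neurons is safe. That protection requires the unshared part of the signal to have either no memory or the same decay as the network.

For N neurons, the autocovariance of the sum is N·A(k) + N(N−1)·C(k), where A is the mean single-neuron autocovariance and C is the mean covariance between different neurons. Frame-independent noise enters only at lag zero and is absorbed into b. However, intrinsic bursting and calcium decay left over from spike inference persist across frames and enter A.

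The timescales determine whether this matters. An m of 0.8 at 60 ms corresponds to a decay time of about 270 ms, or four to five frames. Bursts and inference errors can plausibly occupy those same lags, so the fit may blend single-cell and collective decay.

The relative weight of the collective term grows with N−1. With an illustrative C/A of 0.01, it supplies about half the covariance at 100 neurons and two thirds at 200. If the single-cell term decays faster, mutants would show a lower m with identical underlying dynamics, which is exactly the hypothesized result. If it decays more slowly, a real deficit could be hidden.

Comparable inference quality does not remove this risk, because the same error per cell is weighted differently at different N. Motion correction, stationarity checks and blinding leave that weighting untouched. Regressing out N afterwards would also be unreliable, since the groups' counts do not overlap. Matching counts sacrifices some precision, but 15,000 frames span over 3,000 decay times, and repeated draws make use of every cell.

Each trace should therefore be the summed inferred spikes of a fixed number of randomly chosen neurons, set by the lowest count in any fish, probably about 60. Repeat the draw a few hundred times, fit over identical lags, and average to one m per fish. Because equal counts sample a larger fraction of a smaller habenula, confirm that any genotype difference persists after subtracting the single-neuron autocovariances before using it to justify the larger study.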